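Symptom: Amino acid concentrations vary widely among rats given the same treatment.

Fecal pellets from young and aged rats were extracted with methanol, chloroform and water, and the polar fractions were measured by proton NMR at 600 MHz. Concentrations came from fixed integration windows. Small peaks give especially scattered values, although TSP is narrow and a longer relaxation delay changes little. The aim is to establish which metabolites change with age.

Likely cause: Broad signals, probably from leftover macromolecules, add a different area to each sample's windows. Small peaks suffer most, and linear baseline correction cannot follow the humps.

Diagnosis: Superimpose the spectra on one scale. Inspect the valleys between peaks at 1–5 ppm, and test whether their heights depend on age. If they are flat and coincide, look for another cause.

Remedy: Ideally, pass all samples as fecal water through 3 kDa filters, prerinsed ten times, at 14,000 × g for 30 minutes at 4 °C. Otherwise, filter matched portions from both ages and process the original phased spectra as follows.

1. Divide a trial width, initially 175 Hz, by the point spacing in Hz to obtain n.
2. Reduce each point by the lowest original intensity within n points on either side.
3. Subtract the mean of the empty first sixteenth from the whole result.
4. Adopt the single width that best reproduces the filtered baselines. Narrow settings erode peaks, while wide ones leave humps.
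5. Requantify, omitting the enlarged water region.

Verification: The valleys should now coincide. This does not establish accuracy, so test important concentrations by standard addition.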